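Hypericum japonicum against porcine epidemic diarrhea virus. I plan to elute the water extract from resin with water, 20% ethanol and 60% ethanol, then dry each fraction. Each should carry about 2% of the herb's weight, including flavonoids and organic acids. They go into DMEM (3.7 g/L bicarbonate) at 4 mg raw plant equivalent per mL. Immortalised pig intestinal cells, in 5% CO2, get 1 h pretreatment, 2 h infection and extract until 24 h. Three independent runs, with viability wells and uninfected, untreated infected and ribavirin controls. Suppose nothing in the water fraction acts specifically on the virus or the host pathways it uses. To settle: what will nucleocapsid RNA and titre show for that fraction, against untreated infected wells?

If this experiment gave you a false antiviral result with clean controls, the step I would suspect is dissolving the fraction in medium. Organic acids could lower the pH enough to affect viral entry or stability while leaving the cells viable, and neither the untreated nor the ribavirin wells would reveal that.

The amounts argue against it, though. At 2% yield, 4 mg of plant equivalent per mL is only 80 µg/mL of solids. Even if all of that were a small diacid such as malic acid, it would supply roughly 1.2 mM of protons against 44 mM bicarbonate. With CO2 held at 5%, the pH would fall by about 0.01 unit. A shift of a few tenths would need more than ten times as much acid, and much of your material won't be acid at all. Osmotic stress fails for the same reason, since you would add at most a milliosmole or two to more than 300 per litre.

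Under your assumption, expect nucleocapsid RNA and titre at 24 h to match the untreated infected wells within normal run-to-run variation, with viability preserved and ribavirin lowering both readouts. The plan can stand as it is.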